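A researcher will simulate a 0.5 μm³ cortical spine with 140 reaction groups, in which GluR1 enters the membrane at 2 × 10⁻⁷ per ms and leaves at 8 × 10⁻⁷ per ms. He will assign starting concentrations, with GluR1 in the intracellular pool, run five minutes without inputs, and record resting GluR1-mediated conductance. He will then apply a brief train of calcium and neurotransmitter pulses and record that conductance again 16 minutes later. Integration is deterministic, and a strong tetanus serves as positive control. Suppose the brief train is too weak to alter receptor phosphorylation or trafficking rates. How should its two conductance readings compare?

A receptor moving between two pools approaches equilibrium at a rate equal to the sum of its insertion and removal rate constants. Here that sum is 10⁻⁶ per ms, giving a time constant of 1,000 s, or about 16.7 minutes. At equilibrium, the membrane holds 2/(2 + 8), or 20%, of the GluR1.

Because all the GluR1 starts inside the spine, its membrane fraction follows 0.20 × [1 − exp(−t/16.7)], with t in minutes. Five minutes is less than a third of one time constant, so the supposed resting reading is taken while the membrane is still filling. About 5.2% of GluR1 is at the surface then. By the second reading, at 21 minutes, about 14.3% is there.

The second conductance should therefore be much higher, roughly 2.8 times the first if conductance is proportional to surface GluR1, even though the train has done nothing. This drift would look like potentiation. Deterministic integration will reproduce it exactly on every run, and the tetanus control will not expose it, because an increase is expected there too.

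He should equilibrate for about 85 minutes or more of simulated time, or start from the full model's steady state, and confirm that the baseline is flat in a matched run without stimulation. The weak train should then give two essentially equal readings.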